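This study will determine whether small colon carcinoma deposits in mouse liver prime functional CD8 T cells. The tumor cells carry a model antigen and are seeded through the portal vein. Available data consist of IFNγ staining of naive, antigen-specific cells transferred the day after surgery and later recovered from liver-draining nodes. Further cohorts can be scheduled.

The primary analysis will use new transfers into week-old deposits, with nodes PCR-negative for tumor at transfer and harvest. Existing data will serve only as a positive control, because injection debris probably inflates priming. Unchallenged mice and a stable, noninvasive line will be included. We will score CD69 at 24 hours and restimulated IFNγ at five days. CD69 induction with scant IFNγ will indicate incomplete differentiation without invasion and, in the stable line, without progression. This expectation comes from lung melanoma, and reports conflict, so these cohorts will test it in liver.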